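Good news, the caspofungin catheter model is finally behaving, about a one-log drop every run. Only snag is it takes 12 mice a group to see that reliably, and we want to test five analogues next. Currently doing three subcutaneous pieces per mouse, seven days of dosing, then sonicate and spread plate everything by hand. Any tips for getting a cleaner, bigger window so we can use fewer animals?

Your model is working well, so I would leave the biology mostly alone and save animals through lower variance and study design. Needing 12 mice for one log implies an SD near 0.8. Getting that to 0.5, or widening the effect to 1.5 logs, would bring you to about six.

First, use your existing data to compare variation within and between mice. If pieces within a mouse disagree, improve handling and consider five or six pieces, if your protocol allows. If whole mice differ, extra pieces will add little, so look at dosing, body weight and any immunosuppression. Either way, analyse one mean log count per mouse.

These are the changes I would try:

- Standardize loading. Cut pieces with a jig, coat overnight in one serum lot, allow 90 minutes for adhesion at 37°C, and flush identically. Count a few spares from each batch.
- Improve recovery. Split any intact pieces lengthwise, vortex for 30 seconds, sonicate for five to ten minutes and vortex again, since Candida clumps make counts noisy.
- Wash pieces before sonicating to limit drug carryover, and check that treated counts are not hitting the detection limit.
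- Pilot one change to widen the window, such as doubling the dose if tolerated, or starting at 24 hours if you now wait longer. An earlier start does test a less mature biofilm.
- If you implant intact tubes, another option is to split them before inoculation and place them opened lumen down against the tissue. Intact lumens have no flow and plug with host tissue, which can shelter biofilm from systemic drug. Caspofungin may already get in well enough, so compare both formats before switching.

The largest saving is to test all five analogues against shared vehicle and caspofungin groups. Rank them against biofilms in vitro first, then screen at six mice per compound with 12 on vehicle, using 48 mice instead of 84. Balance groups across surgery days and confirm the best one or two separately. That screen will find large effects, but won't resolve small differences between analogues.

To save labour, make dilutions in a 96-well plate and run 10 µL tracks down square agar plates, keeping spread plates for low counts.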